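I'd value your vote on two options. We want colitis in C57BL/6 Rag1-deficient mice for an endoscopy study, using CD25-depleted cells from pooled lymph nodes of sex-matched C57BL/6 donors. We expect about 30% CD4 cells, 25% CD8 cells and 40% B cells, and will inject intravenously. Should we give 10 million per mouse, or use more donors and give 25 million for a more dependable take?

Graft-versus-host disease is the common objection to unfractionated cells, but your matched donors remove the alloreactivity behind it.

I'd look instead at the idea that two doses of one suspension differ only in strength. A graft remakes itself as it expands, and a suppressive circuit that fails with few participants can succeed with many.

Your options deliver 3 million or 7.5 million CD4 cells, the latter with 10 million B cells. Both will carry CD25−Foxp3+ cells. With depleted splenocytes in Rag2-deficient mice, those ingredients regenerate protective regulatory T cells at about 6 million conventional CD4 cells, which is why 40 million splenocytes can prevent the disease that 20 million produce. For lymph node cells in your hosts this is a suspicion, but the larger option has everything required and could leave you scoping normal bowels.

I vote for 10 million, since extra cells are no insurance when B cells come along. Confirm the subset counts with CD4, CD25, Foxp3 and CD19 staining. Before the main study, try a few mice at each dose, bleeding on days 14 and 28 and taking histology on day 28. Protection should appear as a higher Foxp3+ share of CD4 cells together with quiet colons. If you need the larger T cell number, deplete B cells first.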